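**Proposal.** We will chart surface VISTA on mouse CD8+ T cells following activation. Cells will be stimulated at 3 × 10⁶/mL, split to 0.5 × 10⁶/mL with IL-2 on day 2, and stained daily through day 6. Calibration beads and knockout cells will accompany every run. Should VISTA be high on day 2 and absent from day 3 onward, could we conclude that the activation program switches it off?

**Review.** Readers will ask about cytometer drift between days, which the calibration beads address. My difficulty is that a handling change falls partway through the time course. Whenever all the late samples have undergone a step that the early ones haven't, a response to that step looks like a stage in the cells' own development.

Here every sample after day 2 is both longer activated and freshly diluted sixfold. The design would credit activation with any decline caused by the split, so the conclusion would not follow.

Indeed, the split alone is expected to give this curve. Activated mouse CD8+ cells can upregulate VISTA and express it for over two weeks, but lose it from the surface within 24 hours of reseeding below about 3 × 10⁶/mL. The reason is unknown.

Please divide the day 2 culture into two arms in 96-well plates, one at 0.5 × 10⁶/mL and one reseeded at no less than 3 × 10⁶ live cells/mL after every split. Feed the dense arm by partial medium exchange and record viability. If dilution is responsible, that arm should remain positive for at least 72 hours. Base any claim about activation on the dense arm.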